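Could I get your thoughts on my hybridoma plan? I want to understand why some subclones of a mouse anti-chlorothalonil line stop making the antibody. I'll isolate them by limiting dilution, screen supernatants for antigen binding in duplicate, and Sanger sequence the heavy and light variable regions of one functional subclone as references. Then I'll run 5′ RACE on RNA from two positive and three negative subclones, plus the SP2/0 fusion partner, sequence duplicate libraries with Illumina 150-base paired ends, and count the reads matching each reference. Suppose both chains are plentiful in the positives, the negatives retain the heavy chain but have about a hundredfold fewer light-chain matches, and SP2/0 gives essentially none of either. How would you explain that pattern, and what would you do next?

The counts are only as meaningful as the references, so my first question is whether your Sanger light chain is the real one. SP2/0-derived hybridomas often carry an aberrant kappa transcript that amplifies readily. But if you had picked that up, SP2/0 itself should give plenty of matches, and it gives essentially none. A nonproductive transcript from the original B cell would usually show a frameshift or stop codon, and would have little reason to disappear in exactly the three subclones that lost binding. So I'm comfortable that you are tracking the right chain.

The retained heavy-chain reads tell you that the RNA and RACE worked in the negatives, and that these cells belong to your hybridoma line. A hundredfold drop in duplicate libraries is far beyond ordinary amplification noise. It also fits the biology, since a heavy chain without its light chain cannot form the original binding site and is mostly held in the endoplasmic reticulum.

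RNA counts won't tell you whether the gene is gone or just poorly expressed. I'd confirm the drop by RT-qPCR across the light-chain CDR3, then run genomic PCR for that VJ rearrangement to distinguish those possibilities. Meanwhile, reclone and freeze early stocks of a good producer.

My reading is that the negatives stopped making functional antibody because they lost expression of the antigen-specific light chain.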